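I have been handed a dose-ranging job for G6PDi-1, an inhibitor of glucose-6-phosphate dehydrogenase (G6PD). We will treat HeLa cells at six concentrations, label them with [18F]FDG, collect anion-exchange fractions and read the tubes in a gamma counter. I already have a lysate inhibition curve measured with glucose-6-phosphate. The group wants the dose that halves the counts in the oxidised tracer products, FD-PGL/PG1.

That dose may not exist. My glucose-6-phosphate curve cannot tell me which way the counts will move, because G6PDi-1, like dehydroepiandrosterone, can increase both uptake and FD-PGL/PG1. Yet depleting G6PD lowers these products, while depleting hexose-6-phosphate dehydrogenase hardly affects them.

Before fitting anything, I will repeat the lysate curve with FDG-6-phosphate, including a drug-free control. I will also knock down each enzyme separately, confirm by immunoblot at about 72 hours, and label the intact cells. Only a fall after knockdown will identify the enzyme. Findings differ between laboratories, so I must check this pattern in HeLa.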